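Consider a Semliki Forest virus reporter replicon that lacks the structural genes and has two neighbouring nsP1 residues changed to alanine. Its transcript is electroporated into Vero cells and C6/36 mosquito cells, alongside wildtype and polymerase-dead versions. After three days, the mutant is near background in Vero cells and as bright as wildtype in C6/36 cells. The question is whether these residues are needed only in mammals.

Start with how the light arises. If a culture holds M mutant and W wildtype copies, its signal is roughly S = k(M + W), where k is the light per copy. Reading S as mutant fitness assumes that W stays negligible.

Copying errors, however, can recreate wildtype. Once it exists, and while the two genomes grow exponentially at rates w and m,

W/M = (starting ratio) × exp[(w − m)t].

The worse the mutant, the faster this ratio climbs. Spread is unnecessary, because cells containing revertants can supply most of the RNA. Takeover within 48 to 72 hours in just one host therefore makes a shared requirement look host-specific. Repeats face the same selection, and a dead polymerase generates no revertants, so neither gives warning.

Since S cannot separate M from W, you must measure f = W/(M + W) by sequencing RNA from the bright cells.

Selection changes f over time, so retain input transcript and harvest RNA with reporter readings at 4, 12, 24, 48 and 72 hours. Digest template DNA, amplify across the substitutions by RT-PCR with a control lacking reverse transcriptase, and sequence the input and all samples with signal. Peak heights approximate abundance, giving at each changed base

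f ≈ wildtype peak height / sum of peak heights.

Values below about 0.1 to 0.2 may be invisible. Unreplicated input also inflates M, so unless RNA clearly exceeds the dead control, use later harvests or the negative strand.

Rising f implies w > m, so the mutation is costly here too. Record reversion and reject S as mutant fitness. Contamination obeys the same equation, so repeat from a fresh, verified clone.

If the mutation holds, exclude compensation with overlapping amplicons across the replicon, and require wildtype early kinetics before concluding tolerance. Compare wildtype amplification between hosts too, since a general defect may vanish below detection in one. How often takeover occurs, and why hosts differ, remain unsettled.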